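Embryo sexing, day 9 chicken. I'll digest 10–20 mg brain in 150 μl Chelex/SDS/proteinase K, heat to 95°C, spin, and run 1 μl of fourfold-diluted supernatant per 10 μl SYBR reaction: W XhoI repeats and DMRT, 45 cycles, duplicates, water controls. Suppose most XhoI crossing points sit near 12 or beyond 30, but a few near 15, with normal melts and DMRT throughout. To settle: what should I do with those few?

Three cycles later than your main female cluster means roughly eightfold less apparent W target, but it is still some 30,000-fold more than a crossing point of 30, assuming near doubling. So I would ask what besides sex could shift those samples.

Tissue input, digestion and residual SDS all vary between crude lysates. Normal DMRT argues against a large loss of template, but it won't cancel everything exactly. It is a different amplicon, and it is Z-linked, so males start about a cycle ahead anyway. It also says nothing about XhoI copy number, which can vary between W chromosomes, or about baseline fitting, which is touchy for curves that rise this early. Together these could plausibly account for a few cycles, but they could not turn a male's background into a crossing point of 15.

The alternative is a male contaminated with female material. To reach 15, roughly a tenth of the DNA would have to be female, equivalent to 1–2 mg of brain in your digest. A smear on forceps would be far less, and would more likely give a value in the twenties. Stray amplicon should tend to show up in the water controls or as discordant duplicates, and wouldn't be expected to cluster just behind the females.

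Score those few as female, provided the duplicates agree and the waters are clean. They don't need re-extraction. Save repeats from fresh tissue for samples that land well inside the gap, roughly 20–28, or whose DMRT fails.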